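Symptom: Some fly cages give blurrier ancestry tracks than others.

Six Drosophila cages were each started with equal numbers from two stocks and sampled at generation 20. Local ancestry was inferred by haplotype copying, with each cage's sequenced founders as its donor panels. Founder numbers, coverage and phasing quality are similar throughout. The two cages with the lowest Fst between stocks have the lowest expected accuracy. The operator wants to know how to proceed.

Accept low divergence as the likely explanation, and analyse those two cages at coarser resolution. Similar stocks share more haplotypes, so the model needs longer stretches of sequence to tell them apart.

Fst becomes a poor guide when the real ancestors are missing and substitute donors are about equally related to both sources. That situation calls for the panel contrast statistic Rst, because the sources may differ in ways that the donors cannot reveal. In these cages, the donors are the founders themselves. The model already has the ancestral haplotypes, and the cages match in age, starting proportions and data quality. Searching for better panels would gain nothing.

Continue with the normal workflow. Carry ancestry probabilities into later calculations instead of forcing uncertain positions into hard calls. Report breakpoints as intervals between confidently assigned flanks, and mark stretches shared by both stocks as unresolved. If markers were thinned, restore those that distinguish the founders. For future cages needing sharper boundaries, choose more divergent stocks where the biological question allows it.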